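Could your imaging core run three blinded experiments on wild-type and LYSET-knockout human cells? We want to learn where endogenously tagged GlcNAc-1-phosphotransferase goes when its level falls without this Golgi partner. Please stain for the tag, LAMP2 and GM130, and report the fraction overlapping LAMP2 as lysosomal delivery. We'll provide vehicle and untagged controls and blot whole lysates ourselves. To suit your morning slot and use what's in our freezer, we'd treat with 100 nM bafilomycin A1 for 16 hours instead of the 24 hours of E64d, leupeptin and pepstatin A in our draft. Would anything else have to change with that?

The phosphotransferase normally sits in the early Golgi. Without LYSET it might travel onward through endosomes to lysosomes, be degraded from the ER, or be cleaved and secreted. The inhibitor has to preserve whatever reaches lysosomes while disturbing those routes as little as possible.

E64d, leupeptin and pepstatin A act mainly at the end of that journey, slowing proteolysis while leaving pH gradients largely intact. Bafilomycin also slows degradation, but it does so by inhibiting the proton pump that acidifies endosomes and the Golgi as well. Over 16 hours, it could alter Golgi retention and recycling, the very processes in question. Enzyme might leave the Golgi even in wild-type cells, while enzyme leaving it in the knockout might stall in endosomes or be diverted to the surface.

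At the microscope, those outcomes would distort the number in opposite directions. Protein stranded in early endosomes would lack LAMP2 and be scored as undelivered. Protein in swollen, LAMP2-positive late endosomes would be scored as delivered, even if the drug had sent it there. GM130 might reveal a disrupted Golgi, but normal morphology would not establish normal sorting.

I don't think the planned controls can separate these possibilities. Untagged cells establish staining background, and blinding protects the scoring. Vehicle cells show the undisturbed state, but there the degraded protein is invisible. A lysate blot could show a convincing recovery of protein wherever it had accumulated. Even the wild-type comparison falls short, since the drug could act differently on enzyme that has lost its partner. Nor does neutralizing lysosomes help detection, because the tag is being stained after fixation.

The swap would therefore change what we could claim: the overlap would describe location under bafilomycin, and I could not report it as lysosomal delivery. The scheduling is easily solved, since a 24-hour treatment can start the previous morning, and buying inhibitors costs less than three ambiguous experiments.

Let's run the three blinded experiments with your original E64d, leupeptin and pepstatin A treatment, moving the booking if the reagents need ordering.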